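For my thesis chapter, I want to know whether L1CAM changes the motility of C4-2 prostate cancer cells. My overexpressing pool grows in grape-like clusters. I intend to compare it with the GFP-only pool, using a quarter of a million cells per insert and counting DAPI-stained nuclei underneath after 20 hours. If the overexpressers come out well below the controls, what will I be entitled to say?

Most people would repeat the run and, once it reproduced, write that L1CAM suppresses motility. But repeats keep the same conditions, and conditions decide the direction here. These overexpressers migrate much less than controls when plated densely and left longer, and more when plated thinly and stopped sooner. My low count would only show that fewer cells left a crowded membrane.

First I'll pilot both pools for an early time with enough nuclei to score. Then, using 24-well inserts with 8 µm pores, I'll run 2 × 10⁴ cells for that time beside 2 × 10⁵ for 16 hours. Each arm gets its own GFP wells and its own L1CAM-to-GFP ratio.

Should the ratios differ, I'll try both densities at one duration, looking for clumps before I swab. A remaining shift implicates density; if it vanishes, I'll compare early and late stops at one density. An early lead could be quicker attachment, so any claim about individual movement needs time-lapse tracking.

If the arms agree, the chapter gives that direction. Otherwise it gives both and calls the effect assay-dependent.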